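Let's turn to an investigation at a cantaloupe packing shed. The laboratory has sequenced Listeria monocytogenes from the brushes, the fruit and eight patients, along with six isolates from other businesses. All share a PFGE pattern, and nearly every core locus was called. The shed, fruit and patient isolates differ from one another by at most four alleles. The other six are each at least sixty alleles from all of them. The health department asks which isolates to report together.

When would allele counts mislead us? It happens when a lineage has reached unconnected businesses and an outsider is about as close to the outbreak isolates as they are to each other. A cutoff can then take it in. UPGMA, with its assumption of equal rates, can attach it before a more divergent true member. In that circumstance we need a rooted neighbor-joining tree to judge who is in the clade.

Now look at our numbers. The widest gap within the group is four, and the nearest outsider is sixty away. Nothing is competing for a place at the boundary. UPGMA will finish joining the shed, fruit and patient isolates long before it reaches the other six, and there is little reason to expect a different algorithm to change that.

So go ahead with the usual seven-allele cutoff and the routine dendrogram. Report the shed, fruit and patient isolates as one cluster, give the distances, and leave the six out. The normal whole-genome confirmation and traceback then complete the file.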